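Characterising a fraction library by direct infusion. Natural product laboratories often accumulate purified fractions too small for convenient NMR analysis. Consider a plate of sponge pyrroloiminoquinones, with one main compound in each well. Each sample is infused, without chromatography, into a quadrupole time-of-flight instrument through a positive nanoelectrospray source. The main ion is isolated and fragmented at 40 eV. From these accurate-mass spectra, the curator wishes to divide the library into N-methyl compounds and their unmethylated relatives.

A neutral loss reveals which atoms left an ion, but it does not reveal how they were originally bonded. Makaluvamine I contains no methyl group, yet it expels both •CH₃ and CH₄, apparently by a core rearrangement whose mechanism is unknown. This happens during fragmentation, so it applies to infused samples as well. Sorting wells by these losses overcalls N-methylation at any resolving power.

The analyst begins by infusing known compounds to measure mass bias, then places each unknown in a class. Unbranched makaluvamines tend to lose HCN and CH₃NO, whereas the similarly small damirones lose CO. Discorhabdins are suggested by peaks at m/z 249–251, and tsitsikammamines by a peak around 211.04.

The central test concerns the mass that the ion keeps. A core-methylated compound exceeds its unmethylated parent by CH₂, or 14.0157 Da, and carries that difference from the precursor into fragments containing the core. Thus the protonated makaluvamine core appears at 202.0975 instead of 188.0818, and the tsitsikammamine marker near 159.05 instead of 145.03.

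Alternative substitution must then be considered. Subtract 77.9105 Da for every bromine an ion retains, and ask whether an extra carbon belongs to an O-methyl, an S-methyl or a cleaved side chain.

A well is designated "putative N-methyl" on agreement between formula and shifted fragments, or on a match to an N-methyl reference spectrum. Corresponding support for a methyl-free structure makes it "putatively unmethylated", regardless of methyl loss. Any other well stays unassigned.

These criteria derive from a single instrument and energy, with mostly provisional identities. They should therefore be tried locally on a known pair, such as makaluvamine I and the N-methylated makaluvamine A. Loss intensities become usable only if several standards of each kind separate cleanly within a class. The markers are absent from putative 16,17-dehydro tsitsikammamines, and none is established for discorhabdin N-methylation. Finally, locating a methyl requires NMR or a chromatographic and spectral match to a standard.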